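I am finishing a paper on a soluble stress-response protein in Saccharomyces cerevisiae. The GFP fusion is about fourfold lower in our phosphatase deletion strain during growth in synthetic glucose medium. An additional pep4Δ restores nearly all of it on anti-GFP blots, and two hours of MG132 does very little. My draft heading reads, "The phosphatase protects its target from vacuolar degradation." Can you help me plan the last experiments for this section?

Your band pools intact protein from every compartment, so it grows whether molecules survive inside the vacuole or stop being marked for destruction outside it. Deleting PEP4 might cause the latter by disturbing amino acid pools and TORC1. That mechanism has not been established, but the strength of your rescue cannot rule it out.

Start at the microscope with wild-type, single-mutant and double-mutant cells stained with CMAC. Score luminal and cytoplasmic GFP cell by cell in independent cultures. Your heading predicts green vacuoles in the double mutant.

It also predicts luminal signal and liberated GFP in the phosphatase single mutant. Divide the 27 kDa signal by the sum of that band and the intact fusion. This value should exceed the wild-type value and drop with pep4Δ.

Then check whether the rescued band runs faster, and whether phosphatase treatment erases the difference. That would point upstream of proteolysis. Verify your MG132 on a known proteasome substrate, too.

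If accumulation and cleavage both appear, keep the heading. If recovery is cytoplasmic, use "Loss of the target requires Pep4," and explain that the effect may be indirect.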